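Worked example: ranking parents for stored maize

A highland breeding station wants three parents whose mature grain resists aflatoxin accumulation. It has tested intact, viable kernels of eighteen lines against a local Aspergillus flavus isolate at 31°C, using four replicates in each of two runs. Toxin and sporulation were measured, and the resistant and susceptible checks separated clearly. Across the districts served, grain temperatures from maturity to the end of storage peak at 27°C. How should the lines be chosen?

Begin by comparing the assay with the conditions the grain will meet. Where harvest or storage brings kernels to around 35°C, resistance seen at 31°C can disappear while the fungus continues to make abundant toxin. Candidates for such places need a second, hotter screen. Here the grain never exceeds 27°C, so that source of failure is absent and the existing assay is a suitable basis for selection.

Take logarithms of the toxin concentrations and fit line as a factor, with run as a block. Compare the line means and their confidence intervals, and favour three lines that are low in both runs. Examine sporulation as a separate trait, because it cannot be inferred reliably from toxin. There is no need to repeat the assay under cooler conditions to imitate the stores. Near 25°C, living kernels may all accumulate too little toxin to be told apart.

Finish with the ordinary checks on finalists. Assay a separate sample with a shallow cut over the embryo to see whether the advantage survives damage, and use field trials before claiming resistance in the growing crop.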